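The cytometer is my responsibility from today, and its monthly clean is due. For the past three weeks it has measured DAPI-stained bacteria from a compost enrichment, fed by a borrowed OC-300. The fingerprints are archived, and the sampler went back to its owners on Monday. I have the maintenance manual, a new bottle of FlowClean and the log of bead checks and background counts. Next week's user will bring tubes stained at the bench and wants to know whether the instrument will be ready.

Seeing FlowClean next to DAPI fingerprints makes me ask whether I should dilute it. That matters for between-sample washing in an automated stainer, where the next cells incubate in the washed chambers after only two rinses. Neat or 10% cleaner can change their fingerprints, probably because some protease and detergent remain. For that job I would use 1% in ultrapure water and still allow for a few percent carryover.

But the sampler has gone, and next week's cells will be stained in their own tubes. Nothing will incubate in the parts I am cleaning. This is ordinary cytometer maintenance, which the dilute wash does not replace, so I'll use the product as supplied and follow the manual.

1. I'll check the bottle's expiry date, top up the sheath fluid and empty the waste according to our rules for fixative and DAPI.

2. I'll record a water blank at our usual settings, so I know the background before cleaning.

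3. I'll load undiluted FlowClean and run the maintenance cycle with the volume and contact time the manufacturer specifies.

4. I'll complete all the prescribed rinses, then prime the fluidics and clear any bubbles.

5. I'll run fresh water at the same settings and compare its event rate with the normal range in the log.

6. I'll run the quality-control beads and check peak positions and coefficients of variation against our limits. If either the blank or the beads fail, I'll follow the manual's troubleshooting steps and repeat both checks.

7. I'll shut down normally and record the date, cleaner lot and readings.

If background and beads are in range, I can confirm the booking. The user will need only the normal start-up checks on the day, and I have no reason to try out a series of cleaner dilutions.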